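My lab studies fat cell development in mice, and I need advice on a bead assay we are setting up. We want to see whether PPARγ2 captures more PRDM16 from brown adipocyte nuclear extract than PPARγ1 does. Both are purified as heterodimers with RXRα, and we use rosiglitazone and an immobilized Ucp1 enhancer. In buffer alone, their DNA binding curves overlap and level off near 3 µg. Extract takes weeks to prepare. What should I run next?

Most people would load both proteins at the binding plateau, but that assumes more bound receptor always captures more partners. Capture can instead decline at higher inputs, before the DNA is full and even when free receptor is withdrawn ahead of the extract. Your overlapping curves could therefore conceal recruitment optima that are several-fold apart. The evidence for such declines is limited and comes from another receptor, so use some extract to find out what yours do.

First, lock in the enhancer amount, extract amount, reaction volume, incubation time and washing routine you will use for the real comparison. Calibrating with less extract to save material could give you the wrong dose.

Next, adopt MED1, a coactivator of both isoforms, as your reference, so that you aren't tuning the assay on PRDM16. Prepare a twofold series of each heterodimer spanning roughly 0.06 to 4 µg, along with a tube lacking receptor. Take them all through the final wash with rosiglitazone present.

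Blot the eluates for MED1, for CBP as a second known coactivator, and for PPARγ with an antibody recognizing both isoforms. An extract protein that sticks to the DNA beads independently of PPARγ serves as the loading control.

Now make the decision that matters most. Plot background-corrected MED1 against input separately for each isoform, and choose the lowest input near the top of each curve. Widen the series if the top lies at an edge, and verify good CBP recovery. Do not even out the two amounts afterward.

Finally, measure PRDM16 at those inputs in three independent pulldowns, with both isoforms on the same gel. Present its absolute recovery alongside (PRDM16 − receptor-free background) / PPARγ still bound after washing. This ratio says nothing direct about affinity and may shift with dose, so check one step above and below, then follow up with chromatin immunoprecipitation in adipocytes. Recalibrate for any new extract or template.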